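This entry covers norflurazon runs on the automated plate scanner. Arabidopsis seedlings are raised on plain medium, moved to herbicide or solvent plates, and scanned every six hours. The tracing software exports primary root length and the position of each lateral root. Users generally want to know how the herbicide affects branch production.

The usual readout is one total or density per plant, which blends opposite responses. Inhibiting phytoene desaturase increases laterals on older root, apparently through transient auxin accumulation, and decreases them on subsequent growth.

1. Split each trace at its first-scan tip position, because this separates the responses.
2. Export counts and lengths for both segments, because new growth alone conceals the induction.
3. Compare corresponding solvent segments around days three to four. Higher upper counts exclude a mere length artefact.
4. Plot both segments across scans, because timing depends on conditions.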